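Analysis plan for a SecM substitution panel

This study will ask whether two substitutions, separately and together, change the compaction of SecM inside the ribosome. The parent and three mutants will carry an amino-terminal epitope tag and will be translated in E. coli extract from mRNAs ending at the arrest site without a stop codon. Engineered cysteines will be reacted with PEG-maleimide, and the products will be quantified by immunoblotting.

The primary outcome will be the position at which labelling falls below each construct's own plateau. Raw labelling at exposed sites will not serve, because SecM plateaus vary by construct, and extended chains can label about half as well as compact ones, inverting the apparent order. We adopt the positional outcome without a formal comparison against single-site analysis to draw on.

Each construct, including compact and extended references, will have single cysteines at 45, 40, 35, 30, 25 and 20 residues from the P-site. Isolated complexes will receive 5 kDa PEG-maleimide (1 mM, two hours, on ice), then DTT (100 mM, ten minutes). Labelling will be calculated as shifted over total signal, within the blot's linear range.

Triplicates at 45 and 40, run together with a cysteine-free control, will define the plateaus. We will extend outward if values are still rising, and repair the labelling if all lie near background. Plateau differences will be reported without assigning a cause.

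By convention, the boundary will be the first position, moving inward, where labelling falls below half the plateau and remains there. Mutants with boundaries further out than the parent's will be classed as more compact.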